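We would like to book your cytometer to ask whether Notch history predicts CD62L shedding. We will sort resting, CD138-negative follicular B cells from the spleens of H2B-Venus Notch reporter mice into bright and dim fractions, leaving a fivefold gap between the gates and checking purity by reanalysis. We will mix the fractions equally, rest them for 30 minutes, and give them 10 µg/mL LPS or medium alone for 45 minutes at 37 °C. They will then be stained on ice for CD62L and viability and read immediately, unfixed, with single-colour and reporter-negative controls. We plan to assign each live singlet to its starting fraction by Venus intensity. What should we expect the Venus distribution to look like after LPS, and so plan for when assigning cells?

Venus fused to H2B is held in chromatin and turns over slowly, so a cell's brightness falls mainly when it divides. Resting follicular B cells need a day or more to begin dividing after LPS, and yours will have had 45 minutes. Even if stimulation switched the reporter on immediately, transcription, translation and fluorophore maturation would add very little in that time, far too little to carry a dim cell across a fivefold gap.

Could the existing protein change its brightness? Yellow fluorescent proteins respond to acid and chloride, but Venus is relatively resistant to both, and the small pH shifts of early activation should barely affect it. The substantial cell growth and increased autofluorescence that LPS causes take many hours. You are also reading the cells unfixed, so there is no fixative to dim the protein or raise the background.

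Dying cells can lose fluorescence, and a bright cell stuck to a dim one would be misassigned, but your live singlet gate deals with both. Spillover from the CD62L stain could matter, because shedding would then appear to shift Venus in the stimulated tube. Your single-colour controls let you compensate for that, and any remainder should be small beside the gap. The reporter-negative cells show where background lies, while the reanalysis tells you how many cells were outside their gates from the start.

You should therefore expect the same two separate peaks after LPS as in medium alone, at essentially the same positions and in roughly equal numbers. Their edges will be a little softer than the sort gates, as happens whenever sorted cells are measured again, but few cells should fall in the valley. I am confident of this over so short an incubation, whichever way the CD62L result goes. Book the cytometer and run the experiment as written, placing one boundary in the valley of the medium-only sample and applying it to both conditions.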